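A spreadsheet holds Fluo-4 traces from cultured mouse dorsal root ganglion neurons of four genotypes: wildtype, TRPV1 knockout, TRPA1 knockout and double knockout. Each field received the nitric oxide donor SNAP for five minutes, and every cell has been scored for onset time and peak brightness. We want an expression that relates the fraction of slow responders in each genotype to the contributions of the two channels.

The knockout neurons have never had TRPV1, which may maintain TRPA1 sensitivity. Write the slow fraction as p ≈ b + fs, with background b, TRPA1-bearing fraction f and response probability s. Subtracting genotypes assumes that fs survives TRPV1 deletion. For SNAP it can approach zero, even while concentrated mustard oil works. Acute blockade largely preserves it, so p(blocked) − p(deleted) estimates TRPV1's support. Measure p(blocked) in wildtype with 1 µM BCTC, then try restoring knockout responses through PKA and PLC sensitization. Evidence is slim and labs disagree, with hemin responses largely persisting, so pilot your agonist's counts and amplitudes.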